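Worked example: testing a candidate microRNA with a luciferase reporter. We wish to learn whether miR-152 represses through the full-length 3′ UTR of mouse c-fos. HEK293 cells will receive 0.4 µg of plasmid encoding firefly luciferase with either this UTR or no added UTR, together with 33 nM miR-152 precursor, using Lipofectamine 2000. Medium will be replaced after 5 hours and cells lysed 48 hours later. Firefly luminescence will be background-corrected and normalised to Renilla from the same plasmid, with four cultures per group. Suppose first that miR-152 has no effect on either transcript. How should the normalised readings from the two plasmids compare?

The plasmid carrying the c-fos UTR should give a lower firefly-to-Renilla ratio than the plasmid with no added UTR, even though miR-152 does nothing. The drop could easily be severalfold, although its size cannot be predicted closely.

It is tempting to expect equal readings, but that requires the UTR to be neutral by itself, and this one is not. The c-fos 3′ UTR contains a classic AU-rich element, which recruits proteins that promote deadenylation and decay. It helps make the natural message short-lived and also destabilises reporters to which it is attached. That machinery is conserved between mouse and human and is active in HEK293 cells. The cells' own microRNAs may add further repression.

Nothing in the design cancels this effect. Renilla corrects for plasmid delivery and cell number, but it is made from a separate transcript without the c-fos UTR, so only firefly falls. Both groups receive miR-152, and the only thing that differs between them is the UTR. Four cultures per group will simply measure the UTR's own effect more precisely, and it would look just like the repression we hoped to detect.

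The remedy is to transfect each plasmid with either miR-152 or a non-targeting precursor at the same 33 nM. For each plasmid, divide the normalised reading with miR-152 by that with the control precursor. If miR-152 is inactive, both values will be about 1, despite the different baselines. If it represses through the UTR, the value will fall below 1 for the UTR reporter and stay near 1 for the other. Losing that drop after mutating the predicted seed match would then support direct targeting.

As designed, a lower reading from the c-fos reporter cannot be credited to miR-152.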